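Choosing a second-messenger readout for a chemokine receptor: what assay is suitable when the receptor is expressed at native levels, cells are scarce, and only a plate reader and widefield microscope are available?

Single-cell calcium imaging on the widefield microscope is your best bet. Most chemokine receptors release calcium through Gi, a few thousand cells per well are enough, and imaging reveals a responding minority that a plate reader would average away.

For a first attempt, I'd do the following.

- Settle 2,000 to 5,000 cells per well in a 384-well imaging plate, coated with poly-D-lysine if they are nonadherent.
- Load with 2 to 4 µM Cal-520 AM or Fluo-4 AM and 0.02% Pluronic F-127 for 30 to 60 minutes at 37°C. Wash gently and rest for 20 minutes in HEPES-buffered HBSS containing calcium and 0.1% BSA. Add 1 to 2.5 mM probenecid if the dye leaks.
- Image with FITC filters and low illumination every one to two seconds, taking a minute of baseline and three minutes after addition.
- Start with 10 and 100 nM chemokine, using a fresh well for each dose because the receptors desensitize quickly. Add buffer alone first to catch pipetting artifacts, and finish with 1 to 2 µM ionomycin to confirm loading.

Report the percentage of cells responding and their peak change over baseline. Confirm specificity with a selective antagonist, and Gi coupling with pertussis toxin at 100 ng/mL overnight. If only ionomycin works, try resting the cells in low serum for a couple of hours, and avoid trypsin, which can damage surface receptors.

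Should calcium stay flat, fall back on a cAMP assay, using HTRF if your reader supports it or a luminescent kit otherwise. Start with about 2,000 cells per well, IBMX and submaximal forskolin (1 to 10 µM), and look for suppression by chemokine. This is more convenient for dose-response curves in uniform populations, but the drop can be small at native receptor levels. Gi coupling doesn't guarantee a fall, either, as CXCL12 can briefly raise cAMP in CEM T cells, at least partly through calcium. That may not hold for your cells, so check the direction in a few wells without forskolin, lysed about a minute after adding chemokine or buffer.

Practice the additions on a spare cell line first, since the calcium peak can arrive within seconds and a bumped plate will lose it.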